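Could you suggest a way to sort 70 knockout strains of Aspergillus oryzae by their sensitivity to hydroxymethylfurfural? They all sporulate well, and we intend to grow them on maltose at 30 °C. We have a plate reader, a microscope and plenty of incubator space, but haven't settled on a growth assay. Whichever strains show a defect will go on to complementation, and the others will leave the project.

Your last sentence matters most, because it makes a negative result final. A false hit gets exposed during follow-up, but a missed one is never examined again. When a trait has several components, any single test may overlook one of them, and the omission stays invisible.

For a mould, growth includes germinating, getting under way and extending hyphae. If you let the plate reader alone decide, you could lose knockouts whose weakness shows only in a spreading colony. That can happen with Neurospora and furfural: deletions that are plainly sensitive on agar can give ordinary optical density curves. Nobody knows why, or how often, so with your fungus and compound it is a suspicion to check.

Run all 70 in both liquid and agar. First find a moderate and a strong dose for the parent in each format, since some differences may appear at only one. Use three independent replicates, with untreated controls and the parent in every run.

In microplates, read every 15 minutes and record added lag separately from endpoint inhibition. On agar, spot equal inocula, note the delay, and fit the radial extension rate over several days once growth begins. Count germinated conidia as a separate score. Set cutoffs from the scatter among parental replicates, and send forward any strain that is reproducibly sensitive on any measure in either format.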